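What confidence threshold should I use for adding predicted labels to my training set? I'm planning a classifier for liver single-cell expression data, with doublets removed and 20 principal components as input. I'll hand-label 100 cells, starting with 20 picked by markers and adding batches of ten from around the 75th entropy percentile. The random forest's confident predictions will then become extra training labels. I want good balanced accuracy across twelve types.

Before tuning that threshold, look at how the first model gets its examples. They come from a fixed, narrow position below the top of a ranking. Sampling that way repeatedly misses the most puzzling cases, and also lacks the range of a random sample. A learner trained like this probably ends up with blind spots, and feeding it its own confident answers is unlikely to fill them.

In your case, 80 of the 100 hand labels would come from that band. On data cleaned of doublets, the 75th percentile is consistently a worse choice than random selection, probably because scarce types and difficult boundaries lie further out in the uncertain tail. You would be extending a weakened model, and might spend days adjusting the threshold when the loss happened earlier.

Keep your doublet removal and your 20 starting cells. For each of the remaining eight rounds, compute H = −Σ p log₂ p over every unlabeled cell's class probabilities, label the ten highest, and retrain. If a selected cell looks like an artifact, reject that cell without lowering the percentile. Confident predictions can help at a budget of 100, so compare thresholds on validation cells afterwards, once your hand labels have gone to the most uncertain cells.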